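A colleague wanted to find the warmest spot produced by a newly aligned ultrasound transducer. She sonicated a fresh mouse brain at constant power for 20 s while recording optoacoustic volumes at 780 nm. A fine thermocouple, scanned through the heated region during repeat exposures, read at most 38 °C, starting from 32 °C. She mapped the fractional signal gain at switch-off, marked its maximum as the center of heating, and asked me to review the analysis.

Most people would first look for the largest signal gain, and here that is correct. The signal is proportional to the Grüneisen parameter times absorption times local fluence, and warming raises the first factor.

That reading can fail when brain coagulates. Scattering increases and probably deprives the core of light, so its signal can turn downward during heating and finish below that of its surroundings. Lesions are then better identified by interrupted heating curves in shells around the focus. Laboratories report mixed results on this effect, so check it against histology before relying on it for ablation.

Her tissue, however, never exceeded 38 °C, which is far too cool to coagulate brain in 20 s. Its optical properties should have stayed essentially constant.

I would keep her analysis. Compute (S − B)/B, where S is the signal and B is each voxel's baseline median, average the last few heated frames, and locate the maximum. After the routine check that unsonicated tissue stays flat, she can report that position.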